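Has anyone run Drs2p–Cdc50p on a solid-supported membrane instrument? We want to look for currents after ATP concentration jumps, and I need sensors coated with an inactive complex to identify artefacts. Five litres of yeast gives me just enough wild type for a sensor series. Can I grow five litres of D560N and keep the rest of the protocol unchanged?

Your choice of D560N stands out, given that five litres barely covers wild type. That substitution severely reduces expression of both Drs2p and Cdc50p, so you will probably lack enough for matching sensors. Use E342Q, which stalls at dephosphorylation, keeps its partner and purifies in normal amounts.

E342Q should still form a phosphoenzyme. If your blank must exclude that, pilot D560N first, as its exact shortfall is uncertain. Compare eluates from equal culture volumes against diluted wild type, then divide five litres by the mutant's relative yield.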